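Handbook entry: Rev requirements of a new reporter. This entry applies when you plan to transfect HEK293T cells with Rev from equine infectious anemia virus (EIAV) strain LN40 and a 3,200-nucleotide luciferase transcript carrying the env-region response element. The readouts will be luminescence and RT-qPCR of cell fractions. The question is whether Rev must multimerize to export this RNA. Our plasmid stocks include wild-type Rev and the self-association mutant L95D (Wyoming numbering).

1. Use E109K (LN40 numbering), or fuse an SV40 nuclear localization signal (NLS) to the C-terminus of L95D. Unmodified L95D also loses nuclear localization in human lines and fails even on the short mat transcript, which tolerates poor multimerization. It can therefore suggest a requirement that does not exist. E109K localizes normally, while the NLS partly restores localization without restoring self-association.

2. Include wild-type and no-Rev wells to define full activity and background. Pair L95D-NLS with wild-type Rev carrying the same NLS, so that only the mutation differs.

3. Run mat alongside the reporter. L95D-NLS falls below wild type even on short transcripts, so a modest deficit alone is uninformative.

4. Test the actual 3,200-nucleotide construct. Both mutants do worse on longer transcripts, but there is no common cutoff.

5. Quantify cytoplasmic, nuclear and total RNA, because normal luminescence can conceal reduced export.

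6. Record the reporter as dependent on multimerization if its export falls below wild type by clearly more than any shortfall on mat.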